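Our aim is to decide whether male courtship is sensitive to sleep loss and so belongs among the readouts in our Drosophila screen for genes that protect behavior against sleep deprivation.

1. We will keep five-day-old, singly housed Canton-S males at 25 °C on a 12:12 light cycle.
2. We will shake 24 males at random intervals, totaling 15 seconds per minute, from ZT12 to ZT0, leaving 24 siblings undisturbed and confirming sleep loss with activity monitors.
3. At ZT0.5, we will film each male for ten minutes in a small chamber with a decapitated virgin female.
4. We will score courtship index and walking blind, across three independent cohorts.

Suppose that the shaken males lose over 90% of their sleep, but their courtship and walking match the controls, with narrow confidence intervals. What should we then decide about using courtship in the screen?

With blind scoring, three cohorts and narrow intervals, I would believe that this schedule leaves courtship intact. But does one schedule tell us whether courtship is sensitive to sleep loss? Losing 90% describes how thoroughly those twelve hours were disrupted, and twelve hours may still build too little sleep pressure. The test also falls just after lights-on, when flies are naturally aroused, which might conceal a moderate deficit. Normal walking fits either possibility.

I would therefore neither drop courtship nor start screening with this protocol. I would first shake wild-type males for sixteen hours, from ZT12 to ZT4, and film them at ZT4.5 beside undisturbed siblings. That lengthens the deprivation and moves the test away from dawn. Because it also adds mechanical stress, I would include a group shaken for 30 seconds per minute from ZT20 to ZT4, matching the total shaking and the end time.

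If courtship falls mainly in the sixteen-hour group, it belongs in the screen on that schedule. The present result supports only the statement that it withstands one night's deprivation ending at dawn.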